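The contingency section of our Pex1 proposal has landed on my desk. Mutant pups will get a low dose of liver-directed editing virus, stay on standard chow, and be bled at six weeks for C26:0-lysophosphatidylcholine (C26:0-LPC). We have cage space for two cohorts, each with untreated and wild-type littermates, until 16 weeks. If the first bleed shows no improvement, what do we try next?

My instinct is to wait and bleed again, but that stakes everything on the same narrow measurement twice. A pool that responds slowly and a pool sustained by other processes look alike early on, and waiting helps only with the first. Our LPC is just one form of C26:0, with its own production and clearance. Two flat readings could convince me that the virus had done nothing while the liver was steadily improving.

Both behaviours occur in this model. At low doses, editing rises with time, and partial fatty acid rescue becomes nearly complete by 16 weeks. C26:0-LPC doesn't fall over that period, even within the liver, and no one has established why.

I'll propose more time together with different assays. We'll collect one cohort at six weeks and the other at 16, measuring editing, total hepatic C26:0, phytanic and pristanic acids, and C27 bile acid intermediates. I'll judge efficacy by how far those lipids move toward age-matched wild type, and state in advance that C26:0-LPC should stay high at both ages.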